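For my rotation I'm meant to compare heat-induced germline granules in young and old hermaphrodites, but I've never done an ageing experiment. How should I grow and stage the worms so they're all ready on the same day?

Stagger the starting dates so both ages are heated and imaged together. I'd compare day 1 and day 5 adults, since much older gonads often deteriorate enough to make scoring difficult.

Keep everything at 20°C on OP50, starting with stocks that haven't starved for three generations. Eight days before imaging, let 15 young adults lay eggs for three hours on each of a few plates, then remove them. Repeat four days before imaging for the young group. About two to two and a half days after each lay, pick L4s, recognisable by the pale crescent at the vulva, and call that day 0. L4 picking sets the age, so do a trial and adjust the lays to give L4s five days and one day before imaging. Don't speed up a cohort by raising it at 24 to 25°C, as that can suppress heat-induced granules in the gonad core.

Move the ageing adults to fresh plates daily to separate them from their progeny. Start with about 80 to get 20 heated and 20 unheated, discarding any that rupture or have larvae hatching inside. Avoid FUdR and sterile mutants, because both alter the germline. Bleaching is a good alternative for synchronising if you need hundreds.

Include unheated controls at both ages, and run three independent cohorts. Old hermaphrodites run out of sperm, and their arrested oocytes form granules without heat. To separate that from ageing itself, add an old group mated with young males around day 3.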